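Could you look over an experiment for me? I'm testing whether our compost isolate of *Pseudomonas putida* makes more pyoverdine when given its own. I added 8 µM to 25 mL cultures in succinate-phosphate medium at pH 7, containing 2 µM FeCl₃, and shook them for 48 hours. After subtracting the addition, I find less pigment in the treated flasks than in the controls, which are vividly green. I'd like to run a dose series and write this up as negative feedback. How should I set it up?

Change the iron salt before concluding that. Your green controls suggest that ferric chloride leaves the cells iron-limited. Added pyoverdine relieves that shortage, which can lower output even while it acts as an inducer.

Repeat with 2 µM ferrous sulfate beside your ferric series. Used fresh, it can keep controls repressed through 48 hours of shaking, with no chelator needed.

1. Put iron-free medium in acid-washed flasks and add 0, 1, 4 or 8 µM pyoverdine, ready to bind the iron before it precipitates.
2. Make 1 mM FeSO₄·7H₂O (27.8 mg/100 mL), pass it through a 0.2 µm filter, and promptly add 50 µL per flask.
3. Inoculate lightly and shake at room temperature for two days.
4. Calculate net µM as supernatant A₄₀₀/0.019 minus the dose, using a 1 cm path.

Support for this is limited to one strain, so verify that your ferrous controls grow and stay nearly colorless, titrating to the lowest repressing iron level if necessary. Also test 1 µM iron alone. If that represses, induction by 1 µM pyoverdine argues against sequestration and fits positive feedback, without proving it.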